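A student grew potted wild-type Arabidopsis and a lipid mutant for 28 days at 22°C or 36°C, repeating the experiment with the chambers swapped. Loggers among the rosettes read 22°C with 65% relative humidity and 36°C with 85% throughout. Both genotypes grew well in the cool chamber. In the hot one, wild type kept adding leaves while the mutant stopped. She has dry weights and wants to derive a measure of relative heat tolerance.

The usual approach divides hot-grown weight by control weight, and its potential flaw is that heating also changes evaporative demand. To see whether that matters here, write:

Hot weight = control weight × H × W.

H represents the effect of temperature, and W represents any additional water stress. The ratio isolates H only when W is near one.

Evaporative demand follows the vapor pressure deficit, in kPa, with T in °C and RH in percent:

VPD = 0.6108 × exp[17.27T/(T + 237.3)] × (1 − RH/100).

At 36°C and 60% humidity, this gives 2.4 kPa. Such demand is the likely reason potted Arabidopsis needs at least 80% humidity for weeks above about 32°C.

Her hot chamber, however, held 85%, giving about 0.9 kPa, the same as her controls. Heating added no appreciable drying power to the air, and wild type kept growing, so she can take W as approximately one.

The ordinary ratio therefore stands. She should calculate it for each genotype, test the genotype-by-temperature interaction on log weights with chamber runs as replicates, and report the mutant's reduced heat tolerance alongside the growth conditions.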